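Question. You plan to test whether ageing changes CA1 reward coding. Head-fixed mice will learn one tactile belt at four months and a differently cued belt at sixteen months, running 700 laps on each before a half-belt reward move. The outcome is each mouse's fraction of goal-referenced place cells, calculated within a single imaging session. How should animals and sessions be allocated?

Model answer. Tracking neurons for a year would be difficult, but within-session fractions don't require it.

More serious is that the variable of interest advances together with the subject's experience. When a task is met again in another setting, previous learning may change how it is represented, and extra replicates only measure the mixture more precisely.

Every old mouse here is in its second environment. Goal referencing can dominate on a second belt and outlast matched training, so ageing could be blamed for an increase due to order. This rests on little evidence, varies between laboratories, and is untested across months, so the allocation must check for it.

Use separate young and old cohorts, each meeting its first belt at the age of testing, with belt identity counterbalanced. Compare ages on that belt, using the mouse as the replicate. If the longitudinal arm is kept, give some young mice a second belt after their baseline, and test at first exposure and after 700 laps. Retest the others on their original belt. A bias persisting only in the switched mice would show that history can imitate ageing.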